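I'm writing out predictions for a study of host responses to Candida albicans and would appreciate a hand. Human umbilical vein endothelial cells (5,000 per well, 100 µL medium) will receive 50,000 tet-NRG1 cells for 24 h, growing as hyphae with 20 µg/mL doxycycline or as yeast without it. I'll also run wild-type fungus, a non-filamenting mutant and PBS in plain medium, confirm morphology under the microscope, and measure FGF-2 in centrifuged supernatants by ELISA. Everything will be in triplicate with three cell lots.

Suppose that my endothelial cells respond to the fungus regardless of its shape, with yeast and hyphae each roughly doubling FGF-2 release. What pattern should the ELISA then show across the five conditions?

You should see four similarly raised values and one low one. With PBS set to 1, expect roughly 2 for tet-NRG1 hyphae with doxycycline, 2 for tet-NRG1 yeast without it, 2 for wild type and 2 for the non-filamenting mutant.

If shape is irrelevant, each fungal condition supplies the effective stimulus, so both hypha-to-yeast comparisons should give ratios near 1, even though the cultures look very different under the microscope. Absolute concentrations will probably vary between endothelial lots, so average the triplicates, express each condition relative to its own lot's PBS value and treat the three lots as your biological replicates.

Doxycycline is present in only one condition, so could it shift FGF-2 release by itself? To make hyphae look special, it would have to raise release by an appreciable fraction of the fungal effect. Its familiar actions, inhibiting metalloproteinases and slowing proliferation, would if anything push the other way, and substantial leakage of FGF-2 from drug-killed cells is unlikely at this dose over 24 hours. More decisively, your wild type and non-filamenting mutant compare the two shapes without any drug. A doxycycline effect would displace just the treated condition, whereas a true shape effect should separate both pairs. Your design already distinguishes these, so you can write the prediction as a roughly twofold rise over PBS in all four fungal conditions.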